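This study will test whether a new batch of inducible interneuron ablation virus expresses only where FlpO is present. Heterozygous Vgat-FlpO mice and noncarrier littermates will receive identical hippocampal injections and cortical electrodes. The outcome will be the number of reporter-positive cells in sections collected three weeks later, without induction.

Pre-ablation EEG and unablated carrier controls are needed when epilepsy is to be attributed to cell loss, because about half of operated carriers in an affected colony seize anyway. The outcome here is reporter expression, and background seizures have no bearing on whether it requires FlpO. Noncarriers given the same virus are therefore the appropriate control. We will count labeled cells in matched sections, blind to genotype, and compare per-mouse averages. Labeling in carriers with none in noncarriers will be accepted as showing FlpO dependence.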